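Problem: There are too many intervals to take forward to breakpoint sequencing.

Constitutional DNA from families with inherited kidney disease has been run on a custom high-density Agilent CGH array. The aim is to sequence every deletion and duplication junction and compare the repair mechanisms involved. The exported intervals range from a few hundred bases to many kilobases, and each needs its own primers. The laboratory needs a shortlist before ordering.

Likely cause: The export probably mixes real variants with long, low-amplitude artifacts. Shortlisting by ADM-2 score will not separate them, because the score behaves like |mean log2 ratio| × √(probe count) / noise. Moving from threshold 6 to 8 can discard around half the real events and bias the junction collection toward large rearrangements.

Remedy:

1. Reanalyse at threshold 6, enabling centralization and GC correction and disabling Fuzzy Zero.
2. Retain calls covering two probes or more, with an absolute mean above 0.3.
3. Shortlist those in which at least a third of the probes reach +0.5 (gain) or −0.8 (loss). Three-probe calls need two such probes. Shallow artifacts rarely come this close to a full copy change.
4. Have two people examine all profiles, including targets without calls.
5. Confirm candidates by qPCR before designing junction primers.

Limits: The cutoffs have had little independent testing. Check how many confirmed and refuted calls they retain, including small variants, and loosen them if your real ratios are compressed. Never apply them to tumour or mosaic DNA.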